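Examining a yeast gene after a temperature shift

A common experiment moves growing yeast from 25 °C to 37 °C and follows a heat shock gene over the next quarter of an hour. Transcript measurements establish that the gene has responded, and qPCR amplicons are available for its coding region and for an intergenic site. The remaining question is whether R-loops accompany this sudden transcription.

Crosslink the cells at their culture temperature before harvesting them, then immunoprecipitate tagged RNase H1, an enzyme that binds hybrids. This procedure is called R-ChIP. The conventional S9.6 pull-down of purified DNA (DRIP) can overlook induced hybrids, probably because they do not withstand extraction without fixation. Success at a constitutive control locus does not exclude that loss.

1. Prepare strains carrying tet-off FLAG-tagged yeast RNase H1 or empty vector. Keep them in 5 µg/mL doxycycline until 16 hours before harvest.
2. Grow at 25 °C to OD600 0.5. Add an equal volume of 49 °C medium and hold at 37 °C for 15 minutes. Retain unshifted cultures of each strain.
3. Fix 20 OD units for 10 minutes in 1% formaldehyde with 100 mM potassium phosphate, pH 7.5. Quench with 0.27 M glycine, wash cold and freeze.
4. Bead-beat in 1 mL lysis buffer (50 mM HEPES pH 7.4, 140 mM NaCl, 1 mM EDTA, 1% Triton, 0.1% deoxycholate, protease inhibitors). Sonicate, spin for five minutes at 2,500 × g and reserve 2% of the supernatant as input.
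5. Bind the remainder to 25 µL anti-FLAG agarose overnight at 4 °C.
6. Wash twice each in lysis buffer, lysis buffer plus 360 mM NaCl, and 250 mM LiCl ChIP buffer, then once in TE.
7. Elute for 10 minutes at 65 °C in TE with 1% SDS. Add proteinase K and 250 mM NaCl, incubate at 42 °C for one hour and 65 °C for 30 minutes, and purify.
8. Run qPCR and estimate percent input as 2 × 2^(Ct_input − Ct_IP).

Require a rise on heating that exceeds both the intergenic site and the heated empty-vector sample, since heavy transcription creates spurious ChIP signal. Avoid normalizing to constitutive genes, which heat can repress.

Occupancy is indirect evidence, and excess active enzyme can remove hybrids. Check whether an associated phenotype strengthens in a THO mutant and weakens with RNase H1 overexpression. The advantage over DRIP is not established for induced genes generally, but parallel assays can test it at yours.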